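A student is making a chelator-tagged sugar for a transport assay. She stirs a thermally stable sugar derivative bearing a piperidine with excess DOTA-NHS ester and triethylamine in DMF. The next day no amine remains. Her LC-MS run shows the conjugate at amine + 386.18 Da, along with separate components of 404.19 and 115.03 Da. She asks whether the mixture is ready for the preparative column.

Extra peaks arise in an active ester coupling because the leaving group is released, spare reagent hydrolyzes, and the conjugate itself is sometimes modified.

**Question 1. When do such peaks represent product that warming can recover?**

They can do so after coupling with unprotected DOTA-p-nitrophenyl ester. The chelator may then carry up to three additional nitrophenyl groups, seen as masses above the product in increments of 121.02. About 3 hours at 70 °C before HPLC converts those forms to the desired compound.

**Question 2. Could that be happening in her flask?**

It could not, because she used the NHS ester and nothing present supplies a nitrophenyl group. Her two other components match free DOTA, at 404.19, and N-hydroxysuccinimide, at 115.03. Neither contains the sugar, so neither is lost product.

**Question 3. What should she do next?**

She should purify as usual, without a heating step. She removes the solvent, runs preparative HPLC with a gradient suited to a polar conjugate, checks the fractions for purity and metal complexes, and freeze-dries those that pass.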